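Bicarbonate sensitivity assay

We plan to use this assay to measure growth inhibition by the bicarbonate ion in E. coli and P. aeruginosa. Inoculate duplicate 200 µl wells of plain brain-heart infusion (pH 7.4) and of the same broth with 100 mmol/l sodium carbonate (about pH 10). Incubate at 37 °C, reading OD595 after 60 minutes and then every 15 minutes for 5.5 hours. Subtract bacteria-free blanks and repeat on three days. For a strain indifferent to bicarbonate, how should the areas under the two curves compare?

Equal areas would be expected only if the two broths differed in nothing else that matters to growth. Here the additive is sodium carbonate, and the treated broth is at about pH 10. It does contain substantial bicarbonate, since this is near the pKa of the carbonate–bicarbonate pair, but its hydroxide concentration is also roughly 400 times that of the control.

The mild alkalinity of a sodium bicarbonate broth, around pH 8.5, would usually allow both species to grow, perhaps somewhat more slowly. At pH 10 the situation is very different. E. coli and P. aeruginosa reach their growth limits at roughly pH 9 to 9.5, beyond which they struggle to maintain cytoplasmic pH and a useful proton motive force. Uptake of atmospheric CO2 and metabolic acid production are unlikely to rescue them, because tens of millimoles per litre of acid would be needed and arrested cells make very little.

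The added 200 mmol/l sodium also imposes osmotic stress. Alone it would probably cause only modest slowing, so it is secondary to the pH. Blank subtraction can correct for changes in broth colour or haze, but not for either stress.

A strain indifferent to bicarbonate will therefore give a normal curve in plain broth and an essentially flat one in carbonate broth, with a blank-subtracted area near zero. It will look just like a sensitive strain on all three days, so the assay cannot measure inhibition by bicarbonate. Instead, use 100 mmol/l sodium bicarbonate under about 20% CO2, which holds the pH near 7.4, and compare it with broth at the same pH supplemented with 100 mmol/l sodium chloride. Maintain the gas during readings and check the final pH. An indifferent strain should then give approximately equal areas.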